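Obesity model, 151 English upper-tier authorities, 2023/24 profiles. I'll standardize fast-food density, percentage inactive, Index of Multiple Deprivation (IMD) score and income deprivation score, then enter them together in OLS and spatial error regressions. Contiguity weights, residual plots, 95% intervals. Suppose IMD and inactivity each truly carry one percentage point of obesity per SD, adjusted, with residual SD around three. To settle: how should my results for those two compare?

We have equal true effects, the same scale and the same 151 authorities, so it is tempting to expect matching results. With uncorrelated predictors, each standard error would be about 3/√151, or 0.24 points. But each coefficient is estimated only from the variation that its predictor doesn't share with the others, and standardizing does not equalize that.

So what differs between our two? Income deprivation is itself a component of IMD, carrying 22.5% of the weight, and it closely tracks other major domains such as employment and health. Across authorities we should expect a correlation of roughly 0.95 to 0.98. That gives IMD a variance inflation factor of roughly 10 to 25, and a standard error of about 0.8 to 1.2. Inactivity also correlates with deprivation and fast-food density, but it has no near-duplicate in the model. A rough inflation factor of 1.5 to 2 gives it a standard error of 0.30 to 0.35, which is small enough to detect our effect.

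Would the spatial error model even things out? It handles correlation among neighbouring residuals, but it cannot supply the missing contrast between IMD and income. Our residual plots could look perfectly healthy too. The errors in the two deprivation coefficients will largely cancel in the fitted values, while remaining large in each coefficient.

We should therefore expect both estimates to centre on one, with IMD's interval roughly three times wider. Inactivity should come out around 1 ± 0.65, excluding zero roughly 85% of the time. IMD should be around 1 ± 2, excluding zero only about 15 to 25% of the time and turning negative in roughly one sample in six. That would not show that inactivity matters more. We should check the inflation factors and keep just one deprivation measure, or test the pair jointly, remembering that dropping income makes IMD's coefficient represent overall deprivation.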